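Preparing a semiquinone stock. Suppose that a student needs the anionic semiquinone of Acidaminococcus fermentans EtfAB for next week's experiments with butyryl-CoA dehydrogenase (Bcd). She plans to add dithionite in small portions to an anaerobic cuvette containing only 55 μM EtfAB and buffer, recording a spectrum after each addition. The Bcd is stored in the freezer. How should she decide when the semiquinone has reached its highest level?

She should follow the 377 nm peak. That reading can mislead when EtfAB is reduced by one equivalent of NADH with Bcd present: the trace stays almost flat although about one radical forms per EtfAB, and the yield must be counted by electron paramagnetic resonance. Her cuvette contains neither Bcd nor NADH, so the spectra of the free protein apply. She should let each addition equilibrate, correct for dilution, and stop adding dithionite when the peak is maximal.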